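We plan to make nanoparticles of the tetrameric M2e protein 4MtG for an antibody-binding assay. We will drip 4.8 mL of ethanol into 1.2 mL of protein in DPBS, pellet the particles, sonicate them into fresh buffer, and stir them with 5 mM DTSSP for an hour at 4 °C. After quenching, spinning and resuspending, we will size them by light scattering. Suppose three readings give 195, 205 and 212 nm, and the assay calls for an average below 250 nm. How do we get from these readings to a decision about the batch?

Start from what produces each reading. Ethanol makes the protein less soluble, so it collects into particles. These are recovered and fixed, and the instrument follows their Brownian motion in the final buffer. The Stokes–Einstein relation, d = kT/(3πηD), converts the diffusion coefficient D into a diameter, where k is Boltzmann's constant, T is absolute temperature and η is viscosity. Each reading therefore describes the finished material that will enter the assay.

Next, consider whether the preparation works against your size limit. With 4MtG, that happens when DTSSP is present during the ethanol addition, where higher doses give larger particles. In your sequence, the protein first meets DTSSP after it has been pelleted and returned to buffer. The dose during desolvation is zero, which is already the choice that favors small particles.

What remains is ordinary averaging. The mean is (195 + 205 + 212)/3 = 204 nm, and the sample standard deviation is about 9 nm. That is comfortably below 250 nm. Keep the preparation as planned and, with those readings, use the batch.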